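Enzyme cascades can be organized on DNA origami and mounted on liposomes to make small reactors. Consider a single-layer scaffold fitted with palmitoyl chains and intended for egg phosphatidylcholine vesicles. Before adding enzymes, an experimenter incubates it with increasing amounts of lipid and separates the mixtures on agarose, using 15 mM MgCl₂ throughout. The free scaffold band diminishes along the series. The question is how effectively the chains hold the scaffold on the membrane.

Two kinds of attachment can deplete this band. The chains may enter the bilayer, or Mg²⁺ may link DNA phosphates to lipid headgroups. Competing with NaCl during incubation does not reliably separate them, because sodium dissipates during electrophoresis while magnesium remains plentiful.

A sound assay excludes magnesium from four places: the scaffold solution, the vesicles, the gel and the running buffer. Sodium takes over the stabilizing role. The scaffold is washed five times by centrifugal filtration into 50 mM HEPES, 500 mM NaCl, pH 7.6, and incubated with vesicles in identical buffer at 0–500 µM lipid. Separation uses 1.5% agarose in 0.5× TAE, cooled in ice water, at roughly 65 V for 90 minutes. The fractional loss of the free band, relative to the lipid-free lane, gives the fraction associated.

The evidence is qualitative and laboratories disagree, so each new system needs checking. Microscopy should show folded scaffolds, and scaffolds lacking chains should remain unshifted at maximum lipid. If the enzymes require magnesium, binding under their working conditions is measured separately.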